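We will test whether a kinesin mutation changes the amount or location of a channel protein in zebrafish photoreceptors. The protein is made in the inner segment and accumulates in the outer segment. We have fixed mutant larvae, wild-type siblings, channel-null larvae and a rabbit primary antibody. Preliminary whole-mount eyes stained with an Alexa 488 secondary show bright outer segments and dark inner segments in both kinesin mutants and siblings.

Inner segments will be scored with amplified detection. The present stain is blank there in wild type, so it cannot reveal a loss, and impaired transport may still deliver enough protein to brighten outer segments.

After the primary, we will wash, postfix and reblock. With washes between reagents, we will apply biotinylated anti-rabbit (1:250, overnight, 4°C), premixed avidin and biotinylated peroxidase (each 1:100, azide-free, 25 minutes), and fluorescent tyramide (1:50, initially 20 minutes).

A wild-type pilot will establish the antibody dilution and development time that lift inner segments clearly above background without a plateau. All genotypes will then be developed identically and imaged through whole cells. We will accept the signal as specific only if it drops in channel-null larvae and no-primary controls.

Outer segments will be scored separately in a parallel set stained with the conjugated secondary. That set also checks whether amplification helps for this target, since evidence across proteins is thin. Because tyramide is nonlinear, we will report inner-segment signal as weaker, similar or stronger, without fold changes.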